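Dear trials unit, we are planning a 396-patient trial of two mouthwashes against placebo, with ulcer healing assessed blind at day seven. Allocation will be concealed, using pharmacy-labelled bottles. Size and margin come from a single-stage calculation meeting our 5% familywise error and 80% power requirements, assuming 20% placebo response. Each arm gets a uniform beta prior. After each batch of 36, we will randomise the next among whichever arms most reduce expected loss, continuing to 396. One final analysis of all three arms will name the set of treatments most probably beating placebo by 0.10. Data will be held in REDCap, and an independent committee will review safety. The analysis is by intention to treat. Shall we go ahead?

Your placebo deserves a look first, because a rinse without drug still clears debris and may coat and soothe an ulcer. That leaves the comparison fair if the vehicles match, but it could lift healing above 20%. Differences in taste might also reveal allocation to patients, although blind assessment limits the harm. The uniform priors carry about two patients' worth of information each, so they should matter little by the end.

The placebo rate matters because your rule behaves much like a fixed threshold on the observed difference. With 132 patients per arm and 20% healing everywhere, the standard error of a difference is roughly 0.05, so 0.10 lies about two standard errors out and familywise error is roughly 4 to 5%. At 40% healing, the same rough calculation gives 8 to 9%.

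Those figures also assume fixed arm sizes, whereas yours will depend on outcomes. An arm that starts unusually well or badly may stop receiving patients, leaving its chance result uncorrected. Conversely, concentrating patients on close comparisons could reduce errors. Having one final analysis avoids repeated opportunities to declare success, but it does not establish which effect wins. If placebo sits out some batches, any drift in ulcer severity could also pass for a treatment effect.

I would make one change before recruiting: simulate the exact allocation and decision rules, and use the results to confirm or reset the sample size and margin. Cover no effective mouthwash, one and two, with higher placebo rates and modest drift over time. I am confident that the single-stage calculation alone does not establish your error rates, but much less sure that the design would actually miss them. If the simulations meet 5% and 80%, go ahead unchanged.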